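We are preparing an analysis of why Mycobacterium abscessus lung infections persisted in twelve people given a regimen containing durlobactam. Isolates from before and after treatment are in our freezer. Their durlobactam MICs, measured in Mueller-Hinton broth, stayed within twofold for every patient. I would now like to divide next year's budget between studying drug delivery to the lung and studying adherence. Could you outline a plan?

Retest the stored pairs by agar dilution before committing the money. Both projects assume that the bacteria stayed susceptible, which your broth results cannot establish. A strain that loses PonA1 can become more than sixteen times as resistant to durlobactam on agar while its broth MIC doubles or stays put. Other resistant mutants can slip through as well, however often broth testing is repeated.

1. Make Middlebrook 7H10 agar in 48-well plates, with a twofold durlobactam series from about 1 to at least 128 mg/L and wells without drug.
2. Agree in advance how to score haze and single colonies.
3. Bring cultures to OD600 0.05 and place 15 µL in each well. Run each patient's two isolates together with the type strain.
4. Incubate for five days. It is reasonable to use 37 °C, but validate the temperature and endpoint in your laboratory.
5. Confirm growth without drug, then read the lowest concentration that stops visible growth. Expect the type strain near 8 mg/L.
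6. Calculate the post-treatment agar MIC divided by the pretreatment agar MIC. Count a fourfold or larger rise, confirmed independently, as reduced susceptibility. This is a working threshold and is not a clinical breakpoint.
7. Sequence shifted pairs to distinguish change within a strain from replacement by another. Look for ponA1 frameshifts and premature stops, although an intact gene does not overturn the MIC.

If related pairs shift, reserve funds for acquired resistance. If agar MICs hold steady, delivery and adherence become better bets. Until then, write that resistance has not been excluded.

The evidence is narrow, resting on one laboratory background and on 7H9 broth. Mueller-Hinton is untested, so your paired results will show whether it has the same weakness. Effects on β-lactam combinations and patient outcomes are unknown, so a shift alone would not prove why treatment failed.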